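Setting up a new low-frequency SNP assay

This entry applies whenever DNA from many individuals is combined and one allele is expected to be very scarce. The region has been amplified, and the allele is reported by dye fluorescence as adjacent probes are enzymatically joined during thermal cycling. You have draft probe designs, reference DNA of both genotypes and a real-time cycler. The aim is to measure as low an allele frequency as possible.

The customary route is to adjust ligation conditions or swap enzymes while leaving the optical read alone. That misses a likely source of background: probes seem to be ligated during the read, despite temperatures 5–10°C beyond their predicted melting points.

1. Set the shortest read that gives consistent signal. Spurious products multiply in later cycles, so lingering another ten seconds may worsen both assay limits by a factor of about three.
2. Design unequal neighbours on both strands, melting at 65–67°C and 69–70°C, so that one lets go more readily. Their product should melt at least 10°C higher.
3. Begin with roughly 6 seconds of ligation at 54°C, since extra time here also adds background.
4. Read as hot as the product's melt curve allows, because cooler reads can increase variability.
5. Rank settings by 10^((m − k × s − a)/b), lowest first. Here a and b are the intercept and slope of threshold cycle against log10(frequency), while m and s are the mean and standard deviation for about 25 wild-type samples. Detection takes k = 3 and quantification takes k = 10.
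6. Remeasure after every timing edit, since supporting evidence is limited and efficiency will not warn you.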